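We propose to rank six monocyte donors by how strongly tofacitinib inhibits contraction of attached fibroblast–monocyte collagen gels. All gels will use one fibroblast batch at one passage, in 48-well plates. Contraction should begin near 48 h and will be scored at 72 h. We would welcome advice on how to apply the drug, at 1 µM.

Variation among fibroblasts would be the standard objection, but a single batch and passage answers it. What needs thought is the long wait before the response. Cultures change during such a wait, so an inhibitor's effect can depend on when it arrives. Here, the convenient choice of dosing at setup could make every donor look resistant, leaving you to rank noise.

In these gels, tofacitinib spares contraction when added at 0 h and largely blocks it at 24 h, for unknown reasons. TGF-β receptor inhibition has the opposite timing. Few donors underlie this pattern, so test both times in yours.

For each donor, specify triplicates for vehicle, dosing at 0 h, and dosing at 24 h after a drug-free first day. Add 10 µL of 100 µM drug per millilitre of gel plus medium, without changing the medium, and match vehicle at both times. Rank donors on the delayed arm relative to their own vehicle gels, and confirm phospho-STAT3 suppression before calling anyone resistant.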